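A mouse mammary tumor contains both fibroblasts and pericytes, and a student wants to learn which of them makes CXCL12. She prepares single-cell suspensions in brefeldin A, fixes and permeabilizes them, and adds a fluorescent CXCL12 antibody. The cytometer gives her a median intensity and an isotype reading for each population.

Most people would subtract the isotype and call the remainder production. However, antibody reaches both internal chemokine and chemokine captured outside, which brefeldin A leaves in place. After background subtraction, therefore:

Total = internal + surface.

Two unknowns require a second measurement. Stain a matched aliquot intact and cold, then fix and permeabilize it, and subtract its own background to obtain surface signal. For each population:

Internal ≈ total − surface.

Fixation makes this approximate. Because internal protein includes anything endocytosed, assign production only where that population's transcript measurements agree.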